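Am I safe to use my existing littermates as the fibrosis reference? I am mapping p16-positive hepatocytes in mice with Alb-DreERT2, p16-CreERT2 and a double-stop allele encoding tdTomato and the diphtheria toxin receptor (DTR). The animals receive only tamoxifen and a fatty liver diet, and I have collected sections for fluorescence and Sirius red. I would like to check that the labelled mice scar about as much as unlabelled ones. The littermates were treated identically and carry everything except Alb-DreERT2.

Yes, those littermates suit your question. They share the p16 knock-in, Cre, tamoxifen and diet, so they show whether adding Dre and switching on the label changes scarring.

You would need a different priority if you were ablating cells with weeks of diphtheria toxin. Alb-DreERT2 leaves hepatocytes across the liver behind one stop, and a trace of receptor expression could then cause injury that mice lacking Dre would escape. In that experiment, the first control to breed would be Alb-DreERT2 plus DTR, given both tamoxifen and toxin.

Your animals receive only tamoxifen and the diet. With no toxin present, stray receptor cannot produce that killing, so there is no reason to rebuild the fibrosis comparison around it.

Sample the same lobes in both groups, stain them together, and measure Sirius red area blind to genotype using one threshold. Average the fields within each mouse, then report the group difference and its confidence interval. Check that the interval excludes any difference large enough to matter before calling the groups similar, and carry on with your mapping.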